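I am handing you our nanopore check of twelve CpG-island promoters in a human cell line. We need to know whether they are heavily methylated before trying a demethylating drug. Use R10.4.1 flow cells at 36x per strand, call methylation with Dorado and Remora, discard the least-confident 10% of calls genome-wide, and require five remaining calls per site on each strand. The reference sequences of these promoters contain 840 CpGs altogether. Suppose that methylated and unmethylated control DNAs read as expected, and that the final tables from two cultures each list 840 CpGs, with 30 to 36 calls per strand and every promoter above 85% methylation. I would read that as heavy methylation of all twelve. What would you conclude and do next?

Your reading depends on whether the calls in the final tables represent the DNA in the cultures, so I would first ask how the retained calls could differ from the discarded ones.

A genome-wide confidence cutoff need not remove ten percent everywhere. Closely spaced CpGs influence one another's signals, and the filter could remove many more calls in islands, or favor one methylation state. Sites falling below five calls would then vanish, leaving an average over an unrepresentative remainder. However, your reference contains 840 CpGs and both tables list all 840. No sites vanished, and none came close to the minimum.

The filter could still favor methylated calls within a site, but your counts limit the damage. Taking starting depth as about 36, suppose only 30 calls survived and every lost call was unmethylated. A reported 85% would become about 71%. Local depth varies, so that is an approximate bound, but even this hostile assumption leaves the promoters mostly methylated. Coverage so close to the expected depth also argues against a large unmethylated population being lost during preparation or mapping.

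Could the caller simply report methylation too readily? Your unmethylated control argues against that, while the methylated control shows that it recognizes the modification. Agreement between two cultures makes a peculiarity of one flask unlikely. Nor could an equally abundant unmethylated allele hide inside these averages, since it would pull them toward 50%.

Cellular DNA can also differ from control DNA by carrying hydroxymethylcytosine, which some models do not separate from methylcytosine. From general knowledge, that modification is scarce in most cultured human lines, so it is an implausible explanation for such a large signal at all twelve promoters.

None of these alternatives holds up, and I would conclude with high confidence that all twelve are heavily methylated. Go ahead with the demethylating drug experiment, using these tables as your baseline and the same pipeline to measure the change.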